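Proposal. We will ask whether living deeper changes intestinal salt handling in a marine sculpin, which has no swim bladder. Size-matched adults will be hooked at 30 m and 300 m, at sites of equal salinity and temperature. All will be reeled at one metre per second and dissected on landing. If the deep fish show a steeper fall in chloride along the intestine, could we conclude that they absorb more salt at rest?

Review. The groups differ in how far they must be retrieved as well as in where they live. Whenever the burden of collection grows with the variable under study, its effects can pass for a biological trend.

Your deep fish get five minutes of towing, and your shallow fish thirty seconds. An ascent lasting minutes can apparently force seawater into the intestine of a fish without a swim bladder, elevating anterior chloride, sodium and osmolality and diluting magnesium. Whether sculpins are affected needs testing, but greater intake on the longer haul would give exactly your steeper profile. You could report an adaptation to depth where resting fish are alike.

Compare the populations after recovery. Transfer most fish from each site directly to aerated seawater at their habitat temperature, retaining deck samples from both as capture-affected comparisons. Stagger sampling from about nine days over several weeks, until values stop changing, and leave fish unfed and unhandled for the last four days. Gut osmolality should by then be close to plasma.

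A difference that persists would support a real distinction between populations. One that vanishes would fit intrusion, although holding also removes the pressure difference, so a reversible depth effect would remain possible. State that limit, and base the resting comparison on the recovered fish.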